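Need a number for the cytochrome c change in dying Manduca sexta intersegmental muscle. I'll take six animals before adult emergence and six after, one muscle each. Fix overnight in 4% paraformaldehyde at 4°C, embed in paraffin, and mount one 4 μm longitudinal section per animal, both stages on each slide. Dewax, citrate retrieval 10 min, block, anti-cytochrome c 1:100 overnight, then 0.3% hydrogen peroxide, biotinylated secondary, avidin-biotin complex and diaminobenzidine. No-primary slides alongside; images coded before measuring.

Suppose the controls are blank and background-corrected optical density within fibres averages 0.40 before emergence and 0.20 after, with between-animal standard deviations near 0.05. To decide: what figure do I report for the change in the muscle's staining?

Before taking the ratio, it's worth asking whether anything besides antibody binding could make the stages differ. Insect muscle contains mitochondrial biotin enzymes, and citrate retrieval can expose them to the avidin-biotin complex, so mitochondrial loss could mimic a fall in cytochrome c. However, that signal would also appear without primary antibody, as would residual peroxidase activity. Your blank controls exclude anything approaching 0.20 from those sources.

The fibres also shrink as they die, so mean optical density describes staining per unit of remaining fibre area. Shrinkage alone would tend to concentrate the antigen and wouldn't explain a fall. Empty spaces within fibres could dilute the mean, but they would have to occupy about half the measured area to produce this result, which would be obvious in the images.

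Finally, amplified diaminobenzidine staining isn't strictly proportional to antigen. That would matter if you claimed that exactly half the protein had gone, but you're asking about staining. Both densities are moderate, and mounting the stages together gives them the same retrieval and development, so the comparison is fair.

With six animals per stage and standard deviations of 0.05, the standard error of the difference is about 0.029. Report a 50% decrease in mean cytochrome c immunostaining within fibres, from 0.40 ± 0.05 to 0.20 ± 0.05 (mean ± SD). The absolute decrease is 0.20 optical density units, with a 95% confidence interval of about 0.14 to 0.26.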